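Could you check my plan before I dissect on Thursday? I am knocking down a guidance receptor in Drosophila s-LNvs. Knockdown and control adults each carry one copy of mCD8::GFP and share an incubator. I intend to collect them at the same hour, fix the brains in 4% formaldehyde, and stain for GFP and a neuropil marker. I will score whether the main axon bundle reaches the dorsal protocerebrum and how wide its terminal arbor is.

Go ahead and fix them. Fixation becomes a problem when you count the thin filopodia on s-LNv boutons, which disappear even from well-shaped tissue and must be imaged in freshly dissected, unfixed brains. Your measurements are bundle position and arbor width, and fixed brains show both well. Membrane reporters and temperature may influence remodelling, but you have matched them already. Process the genotypes side by side, image them with identical settings, and score coded stacks against the neuropil landmarks, treating each brain as one replicate.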